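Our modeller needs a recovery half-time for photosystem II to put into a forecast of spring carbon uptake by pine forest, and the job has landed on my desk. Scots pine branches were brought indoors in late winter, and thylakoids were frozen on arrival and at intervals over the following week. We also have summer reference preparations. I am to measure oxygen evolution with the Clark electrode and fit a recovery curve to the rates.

A hasty curve would start too low, perhaps below zero, and could count fading oxygen consumption as photosystem II repair. Cold-acclimated pine thylakoids take up oxygen strongly in the light, and neither artificial acceptors nor dark subtraction removes the effect. If that uptake changes as the branches warm, the half-time will mix two processes. Even my summer reference would be underestimated in air.

Every time point therefore has to start without oxygen. My procedure will be as follows.

1. I fill the calibrated chamber, held at 10–12 °C, with 0.5 mL of buffer containing 100 mM sorbitol, 5 mM MgCl₂, 50 mM HEPES-KOH at pH 7.5, 500 µM ferricyanide and 250 µM PPBQ. These thawed samples require no uncoupler.
2. I close it and pass nitrogen through a needle until the signal falls to zero.
3. Keeping the light off, I add 50 µg of chlorophyll as thylakoids and leave the gas running for the 8–10 seconds or so needed to regain zero. Skipping this would hand the uptake reaction fresh oxygen.
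4. I stop bubbling, seal with no trapped gas and illuminate straight away for 60 seconds.
5. I choose an early linear window, since accumulating oxygen lets consumption resume. The rate in µmol O₂/mg chlorophyll/h is drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). I note the one-minute yield as well.

Purging has only been tested on a small scale, so I will also assay duplicate aliquots from the first, middle and last time points in air. Depressed or falling traces there will confirm interference in our material.

Then I can express the purged rates relative to the purged summer reference and fit the half-time, telling the modeller that it rests on net oxygen evolution.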